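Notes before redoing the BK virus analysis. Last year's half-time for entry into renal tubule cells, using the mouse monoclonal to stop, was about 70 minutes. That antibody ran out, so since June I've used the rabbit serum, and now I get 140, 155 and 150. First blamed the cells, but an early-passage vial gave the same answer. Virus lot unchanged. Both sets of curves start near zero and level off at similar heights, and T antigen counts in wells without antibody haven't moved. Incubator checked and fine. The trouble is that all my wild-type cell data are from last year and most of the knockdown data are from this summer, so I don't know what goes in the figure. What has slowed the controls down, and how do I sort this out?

Most likely nothing has slowed the cells, and I changed what counts as entry when I changed antibodies. The half-time measures escape from a particular reagent, and two antibodies that both give a clean time zero can differ this much, so neither number should be read as the true internalization time. The rabbit serum may still neutralize particles at a later stage, such as virus that is partly enclosed at the surface, which the monoclonal could no longer stop. It could also act faster, since a slow antibody lets virus keep entering after addition and makes entry look early. The mechanism is uncertain, but either would shift the curve while leaving its start and plateau much the same. Three values of 140 to 155 say the new assay is reproducible.

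The change is still confounded with date, so the direct test is both antibodies side by side on wild-type cells, if I can borrow or rebuy the same clone. I'd stop at 0, 30, 60, 90, 120, 180, 240 and 360 minutes, with a nonimmune rabbit serum control. Getting about 70 and 150 on the same day settles it. If both give 150, I should look at what else changed in June, starting with medium and FBS lots. Without the monoclonal, a few serum dilutions that all keep time zero clean will show whether the half-time depends on antibody strength, though no shift wouldn't clear the serum.

For the figure, I can't compare last year's wild type with this summer's knockdowns, because the antibody alone could produce an apparent twofold delay. I also shouldn't rescale the old curves. The three summer control runs are the right baseline if they were run under matching conditions, and knockdowns near 150 would then mean no detectable effect.

The cleanest fix is three independent runs of wild type, nontargeting control and knockdown together, all with one serum lot, dilution, exposure time and temperature, fitting a half-time per run and comparing within runs. Any monoclonal-era knockdown data can go with their own controls in a separate panel. Fold delays over matched controls can stay informative even when absolute times differ, so those are what I'll compare between panels, and with an antibody-free assay if a knockdown looks slow. I'll label every dataset as antibody escape, name the stop reagent and set aside enough serum aliquots to finish the paper.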